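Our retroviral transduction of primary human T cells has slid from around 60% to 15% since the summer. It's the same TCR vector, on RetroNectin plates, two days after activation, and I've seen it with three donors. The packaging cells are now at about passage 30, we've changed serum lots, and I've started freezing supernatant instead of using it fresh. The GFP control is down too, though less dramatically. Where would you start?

I'd start by thawing early-passage packaging cells and using their supernatant fresh. A drop across three donors and both vectors points to titer, and TCR vectors usually have less to spare than GFP. Several changes may be adding up, in this likely order:

- Packaging cells often lose output with passage. Use them within about ten passages of thawing, never let them overgrow, and check for mycoplasma.
- A freeze and thaw can cost around half the titer. Snap-freeze single-use aliquots, store at −80°C and thaw quickly.
- The serum could affect virus production or T cell activation. Compare it with the old lot or a colleague's proven one.

To separate these, make virus from early and late cells in both sera, and freeze half of each harvest for a few hours. Titrate all eight on Jurkat cells, reading at 72 hours and comparing dilutions giving under 30% positive. GFP is easiest, but confirm the winner with your TCR.

If titers are good, check that the T cells are blasting and CD25-positive on day two, since gammaretrovirus needs dividing cells, and try fresh RetroNectin. If all are poor and you transfect transiently, replace the plasmid preps and transfection reagent.

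Meanwhile, spin virus onto RetroNectin at 2,000 g for two hours at 32°C, and transduce on both days two and three.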